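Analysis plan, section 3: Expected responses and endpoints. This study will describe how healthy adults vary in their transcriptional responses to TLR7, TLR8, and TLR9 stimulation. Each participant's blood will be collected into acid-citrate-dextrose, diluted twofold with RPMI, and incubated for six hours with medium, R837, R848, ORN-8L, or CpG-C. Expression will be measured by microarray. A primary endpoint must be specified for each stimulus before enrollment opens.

The primary endpoint should be inflammatory gene induction for the oligonucleotides CpG-C and ORN-8L, and interferon gene induction for the small molecules R837 and R848. R848 is also expected to cause inflammation. Endpoints assigned from receptor biology or mononuclear cell (PBMC) data could miss the dominant response, because these oligonucleotides may induce no detectable interferon signature in this preparation.

Each score will equal 100 times the number of genes induced at least twofold over the participant's medium well, divided by the number in the set. The inflammatory set comprises IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. The interferon set comprises IFIT1, ISG15, MX1, and RSAD2. Both will be reported for every stimulus.

Because support is limited and laboratories disagree, a pilot will precede endpoint lock. It will titrate endotoxin-screened oligonucleotides in paired blood and PBMCs, with R848 and IFN-α verifying interferon production and responsiveness, respectively. Interferon confined to PBMCs, with valid blood controls, will suggest a matrix effect. Any change in anticoagulant, dose, delivery, or timing will require another pilot.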